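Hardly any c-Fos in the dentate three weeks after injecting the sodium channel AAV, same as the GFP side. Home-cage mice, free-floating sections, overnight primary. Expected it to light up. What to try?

My best bet is that three weeks is too late for c-Fos. It reports recent increases in activity and fades under chronic drive, and home-cage dentate normally has very few positive cells. However, the channel may not be increasing firing at all. If it is NaChBac, its long depolarisations can reduce spiking.

I would check these in order, starting with spare sections:

- Look for c-Fos in cortex or paraventricular thalamus in the same sections. If those are blank too, run a known positive and try fresh primary for 48 hours at 4°C with 0.3% Triton.
- Confirm that granule cells express the channel's tag or reporter and look healthy. AAV can damage the dentate, so lower the dose if the layer is thinned.
- Stain for FosB/ΔFosB, which accumulates with sustained activity. An increase over the GFP side would suggest that you missed the c-Fos window.
- Perfuse a few mice 90 minutes after they start exploring a novel environment. More c-Fos on the channel side suggests greater excitability, while less suggests silencing or suppressed c-Fos induction.

Include GFP-only mice if you can, since seizures can affect both sides. If it remains unclear, patch labelled cells in slices and compare firing to current steps. If you simply need dependable activation, use hM3Dq and perfuse 90 to 120 minutes after the agonist.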